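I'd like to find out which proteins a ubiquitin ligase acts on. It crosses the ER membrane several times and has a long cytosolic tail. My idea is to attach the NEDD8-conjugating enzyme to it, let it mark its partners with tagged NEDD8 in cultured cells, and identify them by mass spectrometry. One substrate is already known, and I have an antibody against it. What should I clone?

Most people would delete just the RING and fuse everything else. For the membrane ligase AMFR, that construct is expressed but labels poorly, whereas short cytosolic fusions containing its CUE domain label even a membrane-anchored substrate. The reason is unknown, and the order isn't established for other ligases, so test yours both ways. Clone short, RING-free pieces of the tail as well as the long version, and compare them by blot. Send for mass spectrometry whichever fusions both raise total NEDD8 labeling and modify your known substrate. If none does, redesign first.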